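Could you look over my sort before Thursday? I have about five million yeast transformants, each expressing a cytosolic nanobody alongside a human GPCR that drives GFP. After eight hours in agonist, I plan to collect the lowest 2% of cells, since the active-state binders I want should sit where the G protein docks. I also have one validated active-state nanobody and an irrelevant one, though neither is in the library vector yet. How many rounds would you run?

Settle which tail to collect before counting rounds, because your gate could discard the best binders. Human receptors often reach the yeast surface poorly, and a coexpressed stabilizer can apparently deliver enough extra receptor to outweigh its competition with G protein. Agonist-driven output can rise twofold to more than tenfold with no basal increase. Other pairs really do inhibit.

1. Move both nanobodies into the library vector and titrate agonist for eight hours.
2. Calculate (binder − background)/(irrelevant − background) separately at zero and maximal agonist.
3. If the maximal ratio is clearly below one, collect dim cells. If it is above one, collect bright cells where the benchmark is most enriched over control, loosening the gate to retain twofold enhancers. If it is ambiguous, keep both tails separately.
4. Counter-sort bright pools without agonist, keeping cells at control baseline.
5. Retransform the hits, then check surface receptor, an unrelated receptor and an agonist-affinity shift.

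Enhancement has little evidence behind it across receptors, and this scheme is untested on libraries, so let your own titration decide.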